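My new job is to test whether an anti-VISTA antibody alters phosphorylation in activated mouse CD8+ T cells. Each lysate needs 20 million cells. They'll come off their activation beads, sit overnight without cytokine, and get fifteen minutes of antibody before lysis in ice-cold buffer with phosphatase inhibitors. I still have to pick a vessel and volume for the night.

Losing phosphates during lysis is everyone's first fear, and the cold buffer and inhibitors cover it. My own concern is that needing many cells invites a large vessel. Scaling up for convenience changes each cell's surroundings, which can change what it's equipped to respond to.

A flask with 25 mL would give 0.8 × 10⁶/mL. If the target were gone by morning, I'd get identical lanes and report no signaling.

These cells do lose surface VISTA within 24 hours below about 3 × 10⁶/mL, though dense cultures keep it for days. Nobody knows whether contact or something soluble matters, so I'll match both concentration and cells per area, aiming for about 2 × 10⁶/cm². Twenty million live cells in 6.5 mL, in one well of a six-well plate, comes close. That's an extrapolation from 96-well plates, so I'll first run a spare well overnight and check viability and VISTA staining. If both hold, I'll add the antibody straight to the dense wells in a small volume.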